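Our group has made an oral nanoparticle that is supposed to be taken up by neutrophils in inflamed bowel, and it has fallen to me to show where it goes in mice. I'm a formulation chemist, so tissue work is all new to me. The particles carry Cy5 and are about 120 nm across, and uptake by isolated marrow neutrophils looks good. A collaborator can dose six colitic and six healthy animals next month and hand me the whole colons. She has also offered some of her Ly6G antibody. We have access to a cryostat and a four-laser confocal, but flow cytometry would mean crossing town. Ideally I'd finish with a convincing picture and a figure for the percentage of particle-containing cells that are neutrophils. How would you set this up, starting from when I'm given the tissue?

Ly6G alone won't do: distal colonocytes also express it, so epithelial uptake could pass for neutrophil targeting. I'd stain for neutrophil elastase and E-cadherin in fixed cryosections, avoiding solvents and detergents, which can extract dye. Request an extra undosed colitic colon to set background, and ideally a free-dye control.

- Flush with cold PBS, open lengthwise and coil into a Swiss roll, distal end innermost, practising on spare tissue first.
- Keeping everything dark, fix in 4% paraformaldehyde for four hours at 4°C, leave in 30% sucrose overnight, freeze in OCT and cut 10 µm sections onto charged slides.
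- Block with 5% donkey serum, then apply rabbit anti-elastase and goat anti-E-cadherin overnight at 4°C (try 1:200), followed by donkey secondaries (Alexa Fluor 555 and 488) and DAPI. Include a secondary-only slide. Pilot this, and if elastase needs detergent, check that Cy5 survives.
- Take sequential-channel 63x z-stacks of ten systematically spaced fields per mouse. Expect particle clusters, and use orthogonal views to show they're inside cells.
- Working blind, mark about 100 Cy5-positive cells per mouse before revealing the markers. Neutrophils are elastase-positive and E-cadherin-negative, with ring-shaped or lobed nuclei. Report each animal's percentage. Healthy colons may have too few.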